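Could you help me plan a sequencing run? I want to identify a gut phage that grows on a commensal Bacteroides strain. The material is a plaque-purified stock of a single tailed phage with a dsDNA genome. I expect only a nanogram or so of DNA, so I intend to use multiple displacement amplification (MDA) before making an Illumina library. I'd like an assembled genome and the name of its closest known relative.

Amplify by MDA as you intend, since it suits genome recovery from scarce DNA.

Amplification needs more scrutiny when read shares are used as abundances in a mixed community. Enriched stool can come out near nine-tenths Microviridae after either MDA or single-primer amplification (SISPA). Few donors have been compared and the outcome isn't the same in every lab, so people measuring abundance should check their own extracts by qPCR before and after amplification. Your stock holds one dsDNA phage, and you only want its identity. There are no proportions between viruses to distort, so that check would add nothing.

1. Filter the stock and treat it with DNase to reduce free host DNA. Inactivate the enzyme before opening the capsids.
2. Extract the DNA and measure it with a sensitive fluorometric assay.
3. Run MDA according to the kit instructions, alongside a no-template control. Such controls can make nonspecific product, so sequence yours if you need to trace a contaminant.
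4. Clean up the product, prepare a paired-end library and sequence to about a hundredfold average depth or more, which leaves room for uneven coverage.
5. Trim the reads and assemble them with software that tolerates variable depth. Set aside contigs that are clearly bacterial.
6. Map the reads back to the phage contig. Inspect weakly supported joins, because MDA can create chimeras, and resolve any doubtful ones by PCR and Sanger sequencing.
7. Assess completeness, annotate the genes and search the genome against phage databases. Compare the best matches by nucleotide identity across the whole genome.

Go ahead with a single MDA library from the stock, and identify the phage from its assembly.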